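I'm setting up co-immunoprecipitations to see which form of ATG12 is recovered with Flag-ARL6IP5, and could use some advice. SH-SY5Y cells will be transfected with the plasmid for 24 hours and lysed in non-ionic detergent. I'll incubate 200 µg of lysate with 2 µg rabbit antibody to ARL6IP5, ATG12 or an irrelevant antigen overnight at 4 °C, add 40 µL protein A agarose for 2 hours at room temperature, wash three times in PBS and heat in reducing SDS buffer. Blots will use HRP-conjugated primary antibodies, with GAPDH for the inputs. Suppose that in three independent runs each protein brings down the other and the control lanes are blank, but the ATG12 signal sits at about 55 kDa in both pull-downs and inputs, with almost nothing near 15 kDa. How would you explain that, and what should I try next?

In most cells, nearly all ATG12 is covalently joined to ATG5. That isopeptide bond survives heating in reducing SDS buffer, and the conjugate runs at about 55 kDa. Antibody heavy chain runs nearby, but you use directly conjugated primaries, your control lanes are blank, and the band appears in inputs containing no added antibody.

Could overexpression be forcing the association? It could favour binding, which would matter for a claim about endogenous ARL6IP5. But you're asking which form comes down with the Flag-tagged protein, and excess bait wouldn't turn free ATG12 into an SDS-resistant 55 kDa species. The pull-down simply mirrors the input. With so little free ATG12 available, its absence says nothing about binding preference.

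You are almost certainly recovering the ATG12–ATG5 conjugate with Flag-ARL6IP5. Next, probe the inputs and pull-downs for ATG5, which should give the same 55 kDa band. For firmer confirmation, knock down ATG5 and check that the band weakens with both antibodies.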